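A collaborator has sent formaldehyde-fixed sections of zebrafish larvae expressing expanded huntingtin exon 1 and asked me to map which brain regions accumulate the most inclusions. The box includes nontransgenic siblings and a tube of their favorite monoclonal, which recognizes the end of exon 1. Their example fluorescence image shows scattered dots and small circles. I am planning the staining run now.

Those circles remind me that this map could depend on the clone. C-terminal antibodies favor rims, while proline-repeat antibodies can fill the same inclusions, suggesting that different epitopes are available inside. Either alone might miss objects. I will therefore stain with both together, from separate host species and with no retrieval, using the siblings for background. I will tally inclusions seen with either and compare center profiles before calling any hollow or impenetrable. I cannot assume this carries over to fish, so I will first try several repeat clones on spare sections.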